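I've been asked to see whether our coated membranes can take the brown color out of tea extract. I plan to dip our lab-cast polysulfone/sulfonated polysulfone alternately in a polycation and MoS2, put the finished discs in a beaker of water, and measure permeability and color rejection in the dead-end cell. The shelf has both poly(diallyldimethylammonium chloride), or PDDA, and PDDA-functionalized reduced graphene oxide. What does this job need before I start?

The beaker step needs changing. On this support, a layered MoS2 coating that has never been dried can partly peel off in water with either polycation, so my color readings could come from half-bare discs. Brief drying largely prevents that. It costs about a fifth of the permeability with the functionalized graphene oxide, and more with free PDDA, which settles my choice. I'll build with the graphene material and give each finished disc 10 minutes at 60 °C, stopping before the support dries through, and only then put it in water.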